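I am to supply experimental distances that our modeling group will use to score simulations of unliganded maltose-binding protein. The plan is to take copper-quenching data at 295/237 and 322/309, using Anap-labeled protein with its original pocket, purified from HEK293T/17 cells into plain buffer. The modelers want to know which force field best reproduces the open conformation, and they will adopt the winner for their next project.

Their ranking depends on my sample really being open, and plain buffer cannot promise that. This material can read closed and be indifferent to maltose, even after heavy washing and ion exchange. A leftover cellular ligand seems likeliest, though that remains a conjecture. I could hand over one distance about 8 Å too short and another about 4 Å too long, rewarding whichever force field wrongly shuts the protein.

So I need saturating-maltose measurements too, plus controls lacking the acceptor sites. I will divide each sample's fractional fluorescence in copper by its control's, subtract from one for E, and calculate r = R₀(1/E − 1)^(1/6) from the Förster distance R₀. I want maltose to strengthen quenching at 295/237 and weaken it at 322/309, by amounts approaching the structural predictions. Then the original pocket can stay.

If both pairs are stuck at closed values, I will make W340A, whose distances usually land within about 2 Å of the crystal values. I will confirm closure at 10 mM maltose, send its sugar-free distances, and ask the modelers to simulate that same mutant.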